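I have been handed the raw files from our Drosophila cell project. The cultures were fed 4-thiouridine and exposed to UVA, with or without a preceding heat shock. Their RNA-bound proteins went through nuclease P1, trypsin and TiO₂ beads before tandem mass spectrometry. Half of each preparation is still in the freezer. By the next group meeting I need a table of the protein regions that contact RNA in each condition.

These spectra come from peptides that kept a stub of RNA. UVA joins the thiolated base to protein, typically with loss of H₂S, and P1 trims the chain to leave a 5′-phosphate. That reasoning gives me +306.0253 Da. Yet the most common stub after TiO₂ can be one nucleotide bearing two phosphates, +385.9916 Da, perhaps from dinucleotide breakdown. If I omit it, I could lose my largest group of hits without any warning, even with intact dinucleotides listed. Both masses go in first.

Next I will run a wide pilot, adding the monophosphate extended by C, U, A or G (+611.0666, +612.0506, +635.0778 and +651.0727 Da) and versions with another HPO₃ (+79.9663 Da) or with H₂S retained (+33.9877 Da). I will drop unconvincing extras because they invite false matches.

The stubs break during fragmentation, so I must declare them cleavable. Fragments might keep everything, a phosphate-loss product, just the base (+94.0167 Da) or nothing. I will use whichever combination matches the most spectra at 1% false discovery rate. I will also permit any residue and at least two missed cleavages, since most crosslinked peptides are incompletely cut.

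Could the second phosphate be on the peptide? The total mass would be identical. I will keep protein phosphorylation out of this search, then inspect each site for several ions showing that its serines, threonines and tyrosines lack phosphate.

The frozen material gives me a control. Lambda phosphatase strips proteins but largely spares nucleotides, so I will treat a portion and verify in a separate search that ordinary phosphopeptides drop. Surviving diphosphate matches would support the class, though not each site. If they vanish too, I should suspect phosphopeptides.

The evidence for this pattern is narrow and comes from yeast, so I will tally the adducts in our fly data before making the table.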